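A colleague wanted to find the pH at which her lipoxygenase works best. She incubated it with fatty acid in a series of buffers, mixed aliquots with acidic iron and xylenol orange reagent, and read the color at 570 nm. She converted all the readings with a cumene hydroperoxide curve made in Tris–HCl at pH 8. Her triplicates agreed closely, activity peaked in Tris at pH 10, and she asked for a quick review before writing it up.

The peak may come from her calibration. This assay responds to the sample's buffer and pH despite the reagent's large acid excess, and equal hydroperoxide can give roughly double the color in Tris at pH 10 as at pH 8. Triplicates all share that bias. She should prepare standards and a blank in every buffer at every pH, using her reaction stocks, and fit each linear region separately. Concentration is then (sample absorbance − no-enzyme control absorbance) / matching slope. Only rates calculated from those concentrations can locate the optimum.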